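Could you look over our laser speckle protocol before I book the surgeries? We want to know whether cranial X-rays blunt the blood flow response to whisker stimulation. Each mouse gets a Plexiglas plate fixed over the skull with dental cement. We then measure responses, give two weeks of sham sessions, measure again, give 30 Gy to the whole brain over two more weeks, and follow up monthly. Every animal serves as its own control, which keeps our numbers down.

Switch to two parallel groups, and attach the plates only after radiation is finished. Such a course can impair the clarity of a cemented Plexiglas window. Speckle contrast is sensitive to static scattering, so altered optics could read as an altered flow response. Your sham period cannot capture this, because the plate receives no dose during it.

Randomize age-matched mice to ten weekday fractions of 3 Gy or to anesthesia alone. Operate on both groups roughly one to two weeks later, letting skin and weight guide you, since that delay is unvalidated. Allow recovery and a week of restraint habituation, then measure at about 4, 8, and 12 weeks after the last fraction. Compare groups at each visit, with the unirradiated mice replacing your pretreatment measurement. Log reflectance and vessel sharpness with unchanged camera and illumination settings.

This concern rests on limited observation, and its size is unknown. To keep your sequential design, you would first need to demonstrate in live animals that dosed and undosed plates remain optically alike throughout follow-up.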